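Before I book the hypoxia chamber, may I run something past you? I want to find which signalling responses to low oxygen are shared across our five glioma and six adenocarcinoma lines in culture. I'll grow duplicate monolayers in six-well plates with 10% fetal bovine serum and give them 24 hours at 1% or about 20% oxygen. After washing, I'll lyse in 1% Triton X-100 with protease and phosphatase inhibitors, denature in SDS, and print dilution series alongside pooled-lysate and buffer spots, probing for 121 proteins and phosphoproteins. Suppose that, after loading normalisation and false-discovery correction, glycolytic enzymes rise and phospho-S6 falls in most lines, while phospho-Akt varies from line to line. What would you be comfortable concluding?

I'd be comfortable concluding that, in these cultured lines, a day at 1% oxygen produces a broadly shared increase in glycolytic enzymes and a fall in mTORC1–S6 signalling, while the Akt response depends on the line.

That pattern makes biological sense. Low oxygen stabilises HIF, which drives transcription of glycolytic genes, and 24 hours is long enough for the proteins to accumulate. Hypoxia also restrains mTORC1 through routes such as REDD1 and AMPK, which lowers S6 phosphorylation. Those routes act downstream of Akt or alongside it, so phospho-S6 can fall consistently even when phospho-Akt doesn't. Differences in PTEN, PI3K, receptor activity and feedback could readily account for the Akt variation.

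I do wonder whether growing flat on plastic shapes the response, since spheroids have different cell contacts and their own oxygen and nutrient gradients. But that would matter if you were predicting the size of these changes in a spheroid or tumour, and you're asking what these lines share in culture. Both oxygen conditions use the same plastic and serum, so the growth format can't by itself create the difference between them. HIF stabilisation and mTORC1 restraint also operate within individual cells and need no tissue architecture. Monolayers actually help here, because the cells experience a fairly uniform exposure.

As for the measurement, the dilution series lets you work in each antibody's responsive range, and the pooled lysate and buffer spots give you a reference and background. Duplicates are modest for any single line, but your main claim rests on agreement across eleven lines from two tumour classes, after correction for multiple testing. I'd report the direction and size of each change by line, so readers can see both the common response and the exceptions. Go ahead and book the chamber.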